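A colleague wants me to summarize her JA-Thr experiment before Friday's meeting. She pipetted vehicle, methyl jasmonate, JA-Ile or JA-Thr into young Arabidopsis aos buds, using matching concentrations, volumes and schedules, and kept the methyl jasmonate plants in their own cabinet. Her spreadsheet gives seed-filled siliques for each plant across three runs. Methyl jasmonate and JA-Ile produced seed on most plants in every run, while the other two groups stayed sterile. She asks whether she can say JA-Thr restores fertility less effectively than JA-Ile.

My first check with a sterile conjugate group is what happened to JA-Ile under the same handling. If it is missing or also fails, as is usual with sprays, I cannot tell an inactive candidate from an assay that misses active conjugates. Seed on methyl jasmonate plants would not close that gap.

Her JA-Ile went into the buds exactly as JA-Thr did, and it restored seed set every time. So this procedure can reveal an active conjugate, and the negative is informative. I see no reason to ask her for another pilot.

I will tabulate responding plants and siliques per plant for all four treatments, showing the runs separately. Buds on one plant are not independent, so the plant stays my unit. Then I will estimate the difference in response rate between the two conjugates, stratified by run, with a confidence interval.

She can make her statement. JA-Thr is less effective at this dose and by this route, which holds whether the molecule is intrinsically weaker or is taken up less readily.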